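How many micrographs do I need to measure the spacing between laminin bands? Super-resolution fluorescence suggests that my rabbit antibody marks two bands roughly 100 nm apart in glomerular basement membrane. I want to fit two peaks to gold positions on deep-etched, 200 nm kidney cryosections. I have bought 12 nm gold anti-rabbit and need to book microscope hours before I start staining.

That depends on particle yield, and your gold secondary may give too little to fit anything. Dense matrix can fluoresce brightly yet take up hardly any gold, probably because the conjugate is too bulky.

Plan on three layers. After your overnight primary, wash and add unconjugated goat anti-rabbit IgG, trying your fluorescent secondary's concentration for two to three hours. Wash, add 12 nm gold anti-goat at about 1:15 for two hours, wash again, and fix in 2% glutaraldehyde. The middle antibody may reach buried primaries and multiply the available sites. Block beforehand with 2% IgG-free BSA, never goat serum.

The gain is not established for every target, so run your two-layer version alongside, and titrate against no-primary and no-bridge controls. Then estimate the number of micrographs as the particles your fit needs divided by the pilot's specific particles per micrograph.

Up to roughly 10–15 nm of extra linkage will broaden the peaks. That is tolerable at your spacing, though it would not be at 10–20 nm.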